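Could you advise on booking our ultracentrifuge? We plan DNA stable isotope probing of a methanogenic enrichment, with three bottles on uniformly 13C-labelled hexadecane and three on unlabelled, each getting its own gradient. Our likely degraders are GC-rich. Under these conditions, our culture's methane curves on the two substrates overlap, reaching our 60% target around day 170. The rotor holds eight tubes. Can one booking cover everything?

People usually worry that GC-rich DNA will band as though labelled, but your unlabelled gradients will show where it sits naturally.

What caught my eye was giving two treatments one finishing date. If either runs slowly, unfinished work gets mistaken for inability. With fully labelled hexadecane, methanogenic cultures can fall a month or two behind for unknown reasons, leaving scant heavy DNA and forcing later harvests matched by conversion.

That trouble requires the treatments to progress at different speeds. You have curves for both substrates, from this culture under these conditions, and they coincide. For you, equal age means equal conversion.

So make one booking. Harvest all six bottles around day 170, record their methane as usual, extract the DNA and spin the gradients together. Keep your three same-day replicates per treatment, and look for taxa enriched in heavy fractions relative to the controls.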